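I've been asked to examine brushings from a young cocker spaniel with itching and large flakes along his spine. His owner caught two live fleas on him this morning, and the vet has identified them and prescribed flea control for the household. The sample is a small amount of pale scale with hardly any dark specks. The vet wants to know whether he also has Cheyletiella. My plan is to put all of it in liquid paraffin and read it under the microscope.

Fleas have already been found on this dog, so nothing depends on my detecting their dirt. That decides how I use the sample.

Sparse brushings like these would worry me if no fleas had been seen and treatment hung on a trace. A speck or two is easily overlooked in oil, and I would then keep half the debris dry to test on wet blotting paper for blood halos. Here, flea control goes ahead whatever the paper might show. Paper cannot identify mites, and using it would take away half of the material I need for the open question. I'll mount everything as planned.

First I'll confirm that the sample came from vigorous fingertip brushing of the whole body onto a clean surface, including the flaky strip along the spine. I'll remove the loose hair, keeping the scale, and spread the debris in liquid paraffin under a coverslip. If it is too thick to see through, I'll make a second slide.

Next I'll lower the condenser and keep the light moderate, because pale mites are hard to see in glare. At ×40 total magnification, I'll start in one corner and work in rows until I have covered the whole coverslip, watching for mites and eggs. Anything suspicious gets a closer look at higher power, where the hooked palps of Cheyletiella should be recognisable.

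Then I'll report what the slide shows. If I pass any dark red, comma-shaped or round particles, I'll note them as flea dirt, but finding none would not weaken a diagnosis based on actual fleas. If I find mites, I'll tell the vet promptly so that she can check whether the prescribed treatment covers them. If I find none, I'll write "mites not detected" and ask for more brushings should she remain suspicious, since one small sample cannot exclude them.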